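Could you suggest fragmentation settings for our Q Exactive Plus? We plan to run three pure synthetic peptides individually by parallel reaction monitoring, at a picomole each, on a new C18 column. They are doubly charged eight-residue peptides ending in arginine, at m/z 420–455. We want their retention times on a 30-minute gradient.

Whenever force is applied at a default strength, I ask whether it overshoots, because excess can use up the thing being made. Peptides like yours usually give most fragment signal at a direct collision energy of 10–12, about half the value converted from normalized energy 27, which probably breaks useful fragments further. A trace assay would therefore need a series starting at the minimum of 10.

For that loss to matter, though, your answer must depend on signal strength. You want elution times, which are fixed before the peptides reach the collision cell, and a picomole of pure standard leaves signal to spare. Use the ordinary normalized energy of 27, acquire across the whole gradient, and record each peak's apex.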